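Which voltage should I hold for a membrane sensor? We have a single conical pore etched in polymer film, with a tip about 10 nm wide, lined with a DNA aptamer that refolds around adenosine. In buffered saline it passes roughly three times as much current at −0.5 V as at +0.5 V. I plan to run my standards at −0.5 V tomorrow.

Unequal currents like yours arise from fixed charge in a tapered pore. If binding contracts the DNA layer, its charge concentrates, raising the larger current and lowering the smaller. Contraction probably also slows ions, lowering both. These effects tend to cancel at your planned voltage and add at the opposite one.

Calibrate at +0.5 V instead, plotting (|I| − |I_blank|)/|I_blank| against concentration. Contraction lowers this current, and expansion raises it. The evidence comes from one pipette design, so record full sweeps for each standard to check the cancellation in your film.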